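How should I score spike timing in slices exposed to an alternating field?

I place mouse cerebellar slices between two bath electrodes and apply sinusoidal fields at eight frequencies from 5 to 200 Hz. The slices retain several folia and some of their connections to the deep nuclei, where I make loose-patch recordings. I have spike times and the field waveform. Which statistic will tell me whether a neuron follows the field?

Best answer: Use two statistics. Purkinje cells in folded cortex face different ways, so the field can excite them on opposite half-cycles. A neuron receiving both groups may fire at two phases 180° apart. These cancel in the usual phase-locking value (PLV), pairwise phase consistency and Rayleigh test, making tight locking look absent.

For each neuron at all eight frequencies, histogram the N spike phases θ and calculate PLV1 = |mean(exp(iθ))| and PLV2 = |mean(exp(2iθ))|. Doubling brings opposite peaks together. Let the larger score decide whether the neuron follows the field.

With independent spikes, that maximum exceeds 2.3/√N by chance about 1% of the time. You are testing several frequencies, so 4.2/√N is a safer cutoff. Check chance on your own trains by recomputing phases with false periods unrelated to the field or its harmonics.

Call a significant response bimodal only if PLV2 exceeds PLV1, since one sharp peak raises both. Also compare spike waveforms across phases, because losing spikes at both field extremes can fake two peaks. How often slices show real pairs is uncertain, so count yours.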